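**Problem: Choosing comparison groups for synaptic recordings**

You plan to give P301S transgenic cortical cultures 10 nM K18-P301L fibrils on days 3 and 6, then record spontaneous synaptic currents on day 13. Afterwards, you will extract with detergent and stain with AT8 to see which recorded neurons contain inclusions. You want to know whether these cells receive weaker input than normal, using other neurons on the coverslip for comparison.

**What goes wrong:** In this system, few neurons form somatic inclusions, but diffuse and punctate AT8 appears throughout the culture. Extraction removes it and spares inclusions. Apparently clean neighbours may thus be a second affected group, shrinking the difference you measure.

**Why it happens:** The staining might be early tau pathology, or phosphorylation secondary to stress or altered activity. Neither its cause nor its harmfulness is established, and the steps are the same under either explanation. Staining and activity results also differ among labs, so check both yourself.

**What to do:**

1. Add unseeded P301S cultures to the recordings. This matters most. Include seeded and unseeded non-transgenic cultures too.
2. Run a staining pilot on replicate seeded and unseeded P301S coverslips. Fix in detergent-free 4% paraformaldehyde, then permeabilise and label AT8 and a neuronal marker. Extract sister coverslips to verify that insoluble inclusions formed.
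3. Image cell bodies and neurites at the same sensitive settings, allowing for faint axonal AT8 without seeding. Measure inclusion-negative neurons blind. This reveals whether extraction hides a seed-induced signal, but not its cause.
4. If seeding increases unextracted AT8 by more than replicates vary, leave recorded coverslips unextracted. Blind to the currents, try sorting cells into inclusion-bearing, diffuse or punctate only, and within baseline. Begin with cutoffs at the 95th to 99th percentile of identically processed unseeded P301S neurons. This sorting is a starting point and has not been validated.
5. If AT8 is similar in both conditions, drop the diffuse class and identify inclusions with MC1, pFTAA or extraction. This outcome does not show that neighbours are healthy.

**Which controls to use:** Unseeded cultures are workable, although they are not proven superior to neighbours and cannot establish cell autonomy. Keep neighbours as controls only when their staining and currents match unseeded P301S neurons. If they differ, or too few qualify, use the unseeded cultures.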